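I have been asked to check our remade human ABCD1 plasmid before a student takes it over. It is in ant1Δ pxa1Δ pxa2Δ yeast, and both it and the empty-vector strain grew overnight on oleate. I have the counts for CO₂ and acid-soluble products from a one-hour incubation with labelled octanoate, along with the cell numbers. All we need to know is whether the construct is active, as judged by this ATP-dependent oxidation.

Does the medium matter here? It would with ABCD2 or ABCD3, because oleoyl-CoA made from oleate is a good substrate for them and apparently competes with ATP. I would regrow those strains on ethanol without fatty acids. This plasmid carries ABCD1, though, which prefers longer chains and remains readily detectable after oleate culture. The counts I have will do. I will add labelled CO₂ to acid-soluble products, divide by time and cell number, and compare with empty vector. A clear, reproducible increase means the construct is active.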